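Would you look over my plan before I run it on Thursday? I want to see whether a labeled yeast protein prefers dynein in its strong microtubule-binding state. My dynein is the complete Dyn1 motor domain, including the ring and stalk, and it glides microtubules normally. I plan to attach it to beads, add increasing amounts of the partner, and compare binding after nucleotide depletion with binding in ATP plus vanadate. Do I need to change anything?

Most people would start by comparing those two nucleotide conditions, and that is the right experiment here. Special construct design matters when the microtubule-binding domain and part of its stalk are cut out and fused to a carrier. The junction then sets the alignment of the stalk helices, and a four-residue difference can leave the domain binding weakly. You have the complete, active motor domain, so its ring controls that alignment normally. Without nucleotide it favors strong binding, and with ATP plus vanadate it favors weak binding.

Go ahead on Thursday. Split one batch of dynein beads between the conditions, keep salt and incubation time matched, and use the same partner concentrations in each. Include beads without dynein in both buffers, and keep ATP and vanadate in any washes for that arm.

Subtract the bead background, normalize to the dynein recovered, and compare the curves across independent repeats. Tighter binding without nucleotide would support your proposed preference, although it would not locate the contact, because the ring and linker also change shape.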